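Does the same ink always make the same gel? Gelatin methacryloyl printed into a supporting particle bath can be over ten times softer than when cast, probably because particles get trapped and melt out. Estimates based on castings inherit their structure, as any borrowed rule inherits features of its source.

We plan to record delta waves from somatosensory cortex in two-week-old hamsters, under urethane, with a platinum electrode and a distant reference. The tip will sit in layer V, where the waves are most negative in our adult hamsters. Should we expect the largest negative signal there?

A benchmark is crossing between groups that look alike but may work differently, which biases predictions toward the first group.

| Gel | Cortex |
|---|---|
| Casting | Adult |
| Print | Pup |
| Same ink | Same named layer |
| Internal structure | Synaptic currents |
| Overestimated stiffness | Possibly overestimated negativity |

A weak signal could thus be misread as an absence of slow waves. Unlike stiffness, though, this signal can change sign with position, so no single multiplier will repair the estimate.

In rat hindlimb cortex at days 14–16, layers have adult-like thickness but immature middle-layer currents. Waves reverse gradually in IV–V, at 750–900 µm rather than the adult 400 µm, and are most negative in VI. Suspect something similar in hamsters, and check it. Record all depths in several pups, plot 0.5–3 Hz power and polarity, verify layers from marked tracks, and place the electrode where negativity proves greatest.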